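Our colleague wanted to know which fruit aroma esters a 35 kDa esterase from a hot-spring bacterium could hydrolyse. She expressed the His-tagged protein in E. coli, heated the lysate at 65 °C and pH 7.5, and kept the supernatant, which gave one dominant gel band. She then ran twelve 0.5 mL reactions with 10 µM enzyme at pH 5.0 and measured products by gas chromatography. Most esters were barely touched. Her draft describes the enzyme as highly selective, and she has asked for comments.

The claim of selectivity is premature, because nothing shows that the enzyme stayed dissolved during the reactions. A preparation can remain soluble through heating at neutral pH and then largely precipitate in acid. Accepted esters would then look like poor substrates, and a gel run before acidification would give no warning. Heat may subtly damage the protein, or leftover host material may aggregate with it, but the cause is unproven.

She should repeat the panel with enzyme that has had a quick affinity purification and no heat treatment.

1. Work out the requirement as mg = µM × mL × kDa / 1000. Her panel takes 10 × 6 × 35 / 1000 = 2.1 mg, with extra needed for controls.
2. Lyse fresh cells for an hour at 37 °C in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme, then clarify. Omit the customary 0.1 mM PMSF here, because it can inhibit serine esterases.
3. Load a little cobalt or nickel resin and wash it with neutral buffer.
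4. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Eluting straight into acid can cost recovery. EDTA brings stripped metal along and is unsuitable if the enzyme needs a chelatable metal. The alternative is about 240 mM imidazole followed by desalting.
5. Bring the enzyme to pH 5.0 only when mixing each reaction, and measure that pH, since the eluate also buffers.
6. Before running the panel, keep an aliquot at 10 µM and pH 5.0 for the assay's time and temperature. Centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm hydrolysis of a known substrate.

The concern rests on a qualitative observation with a different enzyme, so she should put her heated material through step 6 too. If it passes, heat enrichment is reasonable for this esterase.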